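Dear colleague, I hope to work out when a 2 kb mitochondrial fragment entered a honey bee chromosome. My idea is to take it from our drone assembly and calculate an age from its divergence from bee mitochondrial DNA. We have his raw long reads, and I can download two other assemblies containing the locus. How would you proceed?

Verify the divergence first. In pigs, certain insertions are about 2% diverged in some assemblies but 10% in most, making them look fivefold younger. Whether bees share this problem is unsettled, but it would make your date too recent.

Compare all three copies with one mitochondrial genome. Three can agree misleadingly, so also build a consensus from raw reads extending from unique flanks into the fragment. If it is more diverged, try dating that first. If it matches, accept the sequence, and date it unless it is an outlier. In that case, include the other copies in your estimate.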